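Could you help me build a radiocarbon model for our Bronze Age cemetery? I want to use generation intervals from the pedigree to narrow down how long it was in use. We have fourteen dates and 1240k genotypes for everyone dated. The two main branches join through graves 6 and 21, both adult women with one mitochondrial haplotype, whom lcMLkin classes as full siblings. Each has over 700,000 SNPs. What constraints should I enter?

Your branches meet at one pair whose sex, ages and maternal lineage fit mother and daughter as well as sisters. Even at your coverage, lcMLkin can inflate k0, the unshared fraction of the genome, until parent and child cluster with siblings. That would shift a whole branch by a generation, and the dating model might still fit. Settle this link first.

Run GLIMPSE on each individual separately, followed by ancIBD, and compare pairs by the number and summed length of segments above 12 cM. Parent and child share almost the entire autosomal genome in a few pieces, whereas siblings share around three quarters in more.

Next, calculate pseudo-haploid mismatches per overlapping SNP in 1 Mb windows, smoothing as needed. Relative to your unrelated pairs, parent and child hold at 75%, while siblings move among long stretches at 50%, 75% and 100%.

Let matching answers override lcMLkin, and repeat for your other first-degree links. Determine any parent from other relatives, because adult age at death cannot give direction. Where type or direction stays unresolved, run the chronology under each possible tree.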